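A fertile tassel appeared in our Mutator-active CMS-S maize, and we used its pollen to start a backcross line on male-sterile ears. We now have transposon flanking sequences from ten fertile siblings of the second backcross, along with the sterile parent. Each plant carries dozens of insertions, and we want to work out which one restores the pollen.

Every sibling came from a functioning pollen grain. That grain carried either the original restorer or a new one, since mutations at many loci restore function and pollination selects them all.

If a fraction e independently lacks the original, all ten carry it with probability (1 − e)^10. The rate is uncertain, but an illustrative 0.05 gives only 60%. Adding the binomial terms for one and two absences raises retention to about 99%.

Therefore, keep insertions found in at least eight siblings, and test PCR-confirmed noncarriers for new, nonallelic restorers.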